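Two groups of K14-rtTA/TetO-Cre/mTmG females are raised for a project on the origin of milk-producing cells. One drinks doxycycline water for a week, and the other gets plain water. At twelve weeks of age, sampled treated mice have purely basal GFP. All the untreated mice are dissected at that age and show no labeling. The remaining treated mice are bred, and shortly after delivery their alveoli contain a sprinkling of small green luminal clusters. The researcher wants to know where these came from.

Question 1. What is the most likely source of the clusters?

They probably come from luminal cells in which the driver leaked. During pregnancy, K14-rtTA/TetO-Cre can cause recombination without doxycycline, and even a moment of Cre activity leaves a heritable mark. A cell that is green after delivery therefore need not descend from one that was green before mating.

Question 2. Why do the plain-water mice fail to settle the matter?

They were examined as virgins, before the leak would appear. The researcher needs untreated mice with every transgene that have had the same number of pregnancies and are collected equally soon after delivery. Because evidence for the leak is slim, these animals also provide the necessary check of how often it occurs in this colony.

Question 3. What result would make basal origin worth pursuing?

Treated mothers would need clearly more luminal clusters per amount of epithelium than untreated mothers. Obtain one value per mouse and subtract the untreated mean from the treated mean. A surplus merits further testing, although rare luminal labeling during treatment could also produce it. Without a surplus, the clusters give no support to basal ancestry.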